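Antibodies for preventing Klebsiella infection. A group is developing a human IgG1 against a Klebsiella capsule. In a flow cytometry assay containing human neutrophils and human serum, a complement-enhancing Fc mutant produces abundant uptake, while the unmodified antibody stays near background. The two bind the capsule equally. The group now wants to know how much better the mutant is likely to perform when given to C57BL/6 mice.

Human serum alone may exaggerate the difference, because an apparently inactive IgG1 can work with mouse complement and protect mice. Titrate both antibodies in 2.5% C57BL/6 serum, which should suffice with human neutrophils, alongside the human serum. Give each serum its own control heated at 56°C for 30 minutes. Within each serum, divide the parent concentration by the mutant concentration giving equal uptake. If the mouse ratio is smaller, expect a smaller benefit in animals. This caution rests on one pneumococcal antibody, so check it by including the parent as a potentially protective treatment.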